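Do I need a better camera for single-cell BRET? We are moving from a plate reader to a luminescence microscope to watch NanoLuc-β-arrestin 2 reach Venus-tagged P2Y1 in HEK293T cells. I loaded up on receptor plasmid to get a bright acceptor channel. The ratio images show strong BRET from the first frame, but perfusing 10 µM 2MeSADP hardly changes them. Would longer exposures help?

Try less receptor plasmid before changing the optics. P2Y1 has activity without ligand, and abundant receptor can capture arrestin before your first frame. Longer exposures cannot reveal recruitment that has already happened.

Prepare dishes with one low, imageable dose of arrestin DNA and receptor-to-arrestin DNA ratios of 10, 3, 1, 0.3, 0.1, 0.03 and 0.01, topped up with empty vector. Keep those lowest ratios, since the upper ones may all be saturated. Include a donor-only dish to define background.

For each ratio, image separate dishes after 15 minutes in vehicle, 10 µM 2MeSADP or 1–10 µM MRS2500, an inverse agonist. Divide background-corrected acceptor intensity by donor intensity for each cell, then compare ligand with vehicle by subtraction.

Where MRS2500 pulls a high signal down and 2MeSADP does little, you have too much receptor. Make your movies at the ratio where 2MeSADP gives the biggest consistent rise. Verify that resting BRET declines with dilution while average donor brightness holds. The ratios are only a starting screen, so confirm the best one on your microscope with a fresh transfection.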